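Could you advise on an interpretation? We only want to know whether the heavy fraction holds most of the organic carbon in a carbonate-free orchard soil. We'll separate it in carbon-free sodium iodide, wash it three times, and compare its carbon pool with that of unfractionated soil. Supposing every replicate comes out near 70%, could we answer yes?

Inorganic carbon would be most reviewers' concern, but your soil has no carbonates. What catches my eye is that you purify a part before comparing it with the whole. Purification can carry off some of what is being measured, and this misleads whenever the missing amount could change the decision. Here, washing sodium-treated pellets does release organic matter, roughly a tenth of total soil carbon over three rounds. A full budget would therefore need unwashed pellets, weighed with their salt.

Your question, however, is whether the share exceeds half. Washing can only lower that share, the reagent adds no carbon, and your denominator never gets washed. Restoring the loss would move 70% further above the threshold. So keep your three washes, dry, weigh and analyse as usual, and with that result conclude that the heavy fraction holds most of the carbon.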